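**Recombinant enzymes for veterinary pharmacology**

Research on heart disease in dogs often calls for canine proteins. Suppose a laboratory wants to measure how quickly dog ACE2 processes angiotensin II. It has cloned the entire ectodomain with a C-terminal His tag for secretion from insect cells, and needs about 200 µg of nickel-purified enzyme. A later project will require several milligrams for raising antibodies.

These two uses may require different preparations. ACE2 is a zinc enzyme that clips residues from C-termini, and the human ectodomain can do this to its own tag while the culture grows. A routine prep then leaves abundant protein in the medium but little on the column. The dog enzyme may not behave identically, so first blot pilot medium with anti-His and an antibody that recognizes canine ACE2. Abundant ACE2 with scant His signal points to the same trouble.

In that event, make the enzyme for kinetics as wild type, adding 1 mM EDTA at infection, since harvest is too late. Capture it on EDTA-resistant nickel resin, dilute away the chelator and assay with 10 µM zinc chloride. Plan on no more than 1 mg/L.

For the antigen, give up activity to gain yield. Align the dog and human proteins, make the equivalent of human T371W to plug the substrate pocket, and culture without EDTA. The human mutant gives about 10 mg/L, a figure that remains only a guide until the canine version has been piloted.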